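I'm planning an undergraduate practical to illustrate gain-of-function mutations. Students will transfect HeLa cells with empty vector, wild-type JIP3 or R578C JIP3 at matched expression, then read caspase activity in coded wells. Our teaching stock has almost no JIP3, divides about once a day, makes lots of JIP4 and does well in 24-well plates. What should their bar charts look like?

Best answer: Your demonstration assumes a blank background, yet the cells contain a near equivalent of the protein being introduced. In that setting a perfectly normal protein can do harm, probably because the cell ends up with too much of what both provide.

Here the equivalent is the paralog JIP4, so expect a low vector bar and two high ones. Both forms of JIP3 trigger apoptosis in these cells, and your students would reasonably decide that the mutation makes no difference.

JIP4 conceals the gain of function, so give them six bars, with each plasmid following either control or JIP4 siRNA. Apply 7.5 nM siRNA a day before class, have them transfect plasmid at 1 µg/mL overnight, and assay after another 24 hours. Rehearse it first, because the evidence is limited, checking depletion by blot and the health of the vector wells. Once students divide by vector with the same siRNA, they should see the wild-type bar drop to baseline after knockdown while the R578C bar stays high.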